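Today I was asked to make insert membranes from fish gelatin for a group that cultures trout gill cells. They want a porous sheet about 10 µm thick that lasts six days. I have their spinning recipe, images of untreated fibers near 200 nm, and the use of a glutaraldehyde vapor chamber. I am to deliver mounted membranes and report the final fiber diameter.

The chamber will be full of water vapor as well as aldehyde, so I could end up with swollen, merged fibers. A weaker solution risks a membrane that dissolves within a day, and a frame would only help me carry it. I need something to take up moisture.

I will spin roughly 175 µm of polyvinylpyrrolidone (PVP), using 10% w/v of the 1.3 MDa polymer in ethanol, and add the gelatin on top. Both go into the closed chamber, in the hood, over 25% glutaraldehyde for 90 minutes. A film on the underside should not alarm me, since PVP can collapse without engulfing the gelatin.

That film is brittle and dissolves in water or ethanol, so I must clamp it flat before any wetting. Then I will soak it off, quench for four hours in 2 M glycine, wash twice in buffered saline, and move to medium.

The mechanism is inferred, and this gelatin may behave differently. I will include unbacked mats, measure about 100 fibers before and after exposure, and soak spares for six days.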